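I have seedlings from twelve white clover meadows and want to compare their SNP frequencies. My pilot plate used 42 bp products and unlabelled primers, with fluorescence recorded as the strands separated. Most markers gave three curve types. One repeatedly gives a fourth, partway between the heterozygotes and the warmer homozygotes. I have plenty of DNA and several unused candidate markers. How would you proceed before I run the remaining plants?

Sequence both primer sites first, using outer primers to read about 500 bp around the target in a fourth-type plant, a standard heterozygote and a homozygote. Your short product only reports the primers themselves at those positions.

Inspect the 5' ends too. A mismatch there can delay one allele's amplification and push a heterozygote toward the perfectly matched homozygote, so choosing the nearest cluster risks miscalling it. Support for this is limited, which is why you need the reads.

Meanwhile, leave those plants unscored. If either site is polymorphic, switch to a spare marker and validate it.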